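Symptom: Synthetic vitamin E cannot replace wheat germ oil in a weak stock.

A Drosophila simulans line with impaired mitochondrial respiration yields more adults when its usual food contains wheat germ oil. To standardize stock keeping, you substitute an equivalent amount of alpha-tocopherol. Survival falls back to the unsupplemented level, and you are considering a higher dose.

Before raising the dose, check the food and agar recipes for nipagin, also sold as Tegosept or methylparaben. This preservative can injure mitochondria. Together with a slightly toxic synthetic preparation, it may erase a real benefit, even while the oil works on identical food.

Make one batch with nipagin and one without. Divide each into plain, tocopherol and oil diets at your existing doses. Rear both the weak line and a healthy line on all six, using at least five fresh vials of 25 newly hatched larvae each. Note any microbial growth.

Subtract plain-food survival from tocopherol survival within each batch. The gain without nipagin minus the gain with it measures masking. Calculate its uncertainty from variation between vials.

A gain over plain nipagin-free food shows that tocopherol works there. Equal improvement across diets indicates only preservative toxicity, while losses in supplemented healthy flies suggest a harmful preparation. If tocopherol still fails, check purity, dose, uptake and combinations.

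Masking is known from just one fly mutant, so confirm it before changing your stock recipe.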